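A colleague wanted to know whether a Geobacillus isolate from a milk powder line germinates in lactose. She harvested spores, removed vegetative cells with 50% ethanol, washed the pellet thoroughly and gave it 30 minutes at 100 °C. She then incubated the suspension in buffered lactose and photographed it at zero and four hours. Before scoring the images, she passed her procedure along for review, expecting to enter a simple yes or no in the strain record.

Purifying with ethanol and then heat activating is familiar spore practice, but in this genus the sequence can all but abolish germination in sugar. Each treatment activates when used alone. In succession they can take a nearly fully responsive batch down to one spore in twenty or fewer, however well it was washed. A negative from these images would therefore say little about the isolate.

The essential correction is to drop one treatment. She can stop after ethanol (50%, one hour, 25 °C) and four washes in water. Alternatively, she can clean with water only, heat at 100 °C for 30 minutes and transfer to ice. She cannot drop both, since merely washed spores stay unresponsive, and she should heat no stored suspension without knowing how it was cleaned.

For the repeat, she needs three separately grown batches, sporulated at 55 °C for four days. Seven days can cost her the lactose response, while a one- or two-day harvest or a 5 °C shift can eliminate germination.

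As the isolate is uncharacterized, each batch should supply four portions: one untreated, one for each single treatment and one given her original sequence. All go into buffer at 55 °C with no sugar, with lactose or with 100 mM glucose, the generally more effective germinant.

At zero and four hours, she should examine 100–150 spores under phase contrast and accept both grey and dark ones as germinated. A fraction p from n spores carries a standard error of √[p(1−p)/n], and readings under about 5% should be entered as below quantification. Detailed kinetics can wait for a working treatment.

Unresponsive portions belong on rich agar before anyone calls them dead. The lactose verdict should rest on the singly treated portions. The interaction is documented in only a few strains, so her fourth portion will show whether hers shares it.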